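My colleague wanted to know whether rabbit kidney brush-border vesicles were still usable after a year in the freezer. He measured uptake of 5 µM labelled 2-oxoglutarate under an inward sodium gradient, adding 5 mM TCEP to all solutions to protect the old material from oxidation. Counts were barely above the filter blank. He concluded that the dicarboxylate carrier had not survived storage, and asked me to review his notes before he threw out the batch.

An inhibited carrier and a destroyed carrier give the same low counts. These notes cannot distinguish them, because the solutions contained a tricarboxylate, TCEP, in thousandfold excess over substrate.

Dicarboxylate sites appear to recognise two suitably spaced carboxylates and can leave the remainder of a larger molecule in solvent. At 5 mM, TCEP can bring uptake by a working transporter down to background. He should keep the batch and proceed as follows.

First, list all components with at least two acidic groups, including anything carried in from the storage buffer. Regard those present at millimolar levels as inhibitory until shown otherwise.

Second, repeat the assay without TCEP. This is the step most likely to change his conclusion. If protection is needed, begin with β-mercaptoethanol or at most 0.5 mM TCEP.

Third, measure initial rates at 0, 0.1, 0.5, 2 and 5 mM TCEP, with vesicle-free blanks, and titrate other suspects likewise. Match sodium and potassium and measure the final pH, because the hydrochloride is acidic. Choose a level that leaves the rate unchanged.

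Fourth, test 5 mM β-mercaptoethanol. If it spares uptake, reduction is an unlikely explanation. Also check whether more 2-oxoglutarate relieves the TCEP effect before calling it competitive.

Direct evidence of binding would require purified carrier. Should he want it, he can compare melting temperatures with and without 10 mM neutralised TCEP in about 50 mM sodium, using a known substrate as the positive control. TCEP raises the background of the dye CPM, so he would need protein-free blanks and perhaps 8 µg protein per 50 µl. A much smaller shift in a folded binding-site mutant would implicate the substrate site.

This concern comes from one bacterial transporter, and the rabbit carrier may differ. The repeat without TCEP will show whether it applies before he discards anything.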